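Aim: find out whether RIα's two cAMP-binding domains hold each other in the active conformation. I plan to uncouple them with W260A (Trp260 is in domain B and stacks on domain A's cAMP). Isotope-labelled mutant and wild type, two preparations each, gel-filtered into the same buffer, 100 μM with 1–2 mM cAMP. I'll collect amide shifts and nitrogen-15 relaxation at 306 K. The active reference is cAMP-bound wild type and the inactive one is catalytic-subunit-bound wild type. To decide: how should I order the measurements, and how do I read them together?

Let's start with what the methods assume. Reading shifts along an inactive-to-active line works for an intact domain exchanging rapidly between two states. Could W260A spoil the fold instead? We are removing a side chain that caps the neighbouring domain's ligand, so wholesale misfolding is unlikely, and it would be obvious from lost peak dispersion. Weaker cAMP binding is likely, but the dissociation constant would have to rise from nanomolar to roughly 100 μM to matter here.

Shifts also need to report conformation alone. We therefore exclude residues near Trp260, where a ring current disappears, and those touching cAMP or the catalytic subunit. That should leave usable reporters in both domains.

Standard relaxation analysis was developed on compact proteins with one tumbling time. Our wild type is elongated and our mutant may behave as two tethered beads, so we fit each domain separately with anisotropic diffusion. That difference in tumbling is itself our evidence of uncoupling.

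So we take shifts first, confirming the fold and that mutant peaks agree at 1 and 2 mM cAMP. We project the remote reporters between the two references, then record R1, R2 and NOE, and finally repeat the first spectrum. Lower R2/R1 with high core NOEs means folded domains moving more independently. If that accompanies concerted shifts towards inactive, the contact stabilises the active state of the affected domain, with mutual support requiring both to move. If the shifts stay active, cAMP holds each domain there without the contact, although saturation could hide weaker coupling. If tumbling is unchanged, we have not demonstrated uncoupling.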